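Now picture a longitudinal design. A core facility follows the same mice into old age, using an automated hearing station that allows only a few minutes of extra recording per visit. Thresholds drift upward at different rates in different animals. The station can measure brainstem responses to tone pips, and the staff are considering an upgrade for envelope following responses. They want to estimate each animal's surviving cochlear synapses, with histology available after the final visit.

Spend those minutes on wave 1 amplitude at 60 dB SPL, averaging longer in poor ears. You may want 80 to get past failing outer hair cells, but for widespread age-related loss, 60 predicts counts better than either 80 or growth slopes. It roughly equals the best envelope following response, so benchmarking against 80 would flatter the upgrade. Regress the histological counts on final-visit amplitudes, and test on held-out animals. The evidence for this level is limited, so compare it with 70 and 80 at that last session.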